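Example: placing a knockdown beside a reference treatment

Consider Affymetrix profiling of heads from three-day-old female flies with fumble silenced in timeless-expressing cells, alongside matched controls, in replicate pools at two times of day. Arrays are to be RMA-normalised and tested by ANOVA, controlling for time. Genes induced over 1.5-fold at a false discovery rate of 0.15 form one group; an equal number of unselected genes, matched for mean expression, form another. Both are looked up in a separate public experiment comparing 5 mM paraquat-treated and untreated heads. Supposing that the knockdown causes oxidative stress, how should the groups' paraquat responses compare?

Let's draw two distributions on an axis showing log fold change with paraquat, one for the knockdown-induced genes and one for the expression-matched genes. Paraquat generates superoxide by redox cycling. If the knockdown also causes oxidative stress, our first group should be enriched for genes that answer it, such as glutathione transferases and other detoxification and stress genes. The second group shows what ordinary genes of similar abundance do.

Could our lenient selection manufacture a difference? At a false discovery rate of 0.15, we expect roughly one selected gene in seven to be false, perhaps fewer after the fold-change filter. But we chose them without looking at the paraquat experiment, whose noise is independent of ours. Those false entries should behave much like background and dilute the shift by roughly that fraction. To create a shift, they would need a bias shared between experiments, and matching for mean expression handles the most obvious one, which is that better-detected genes show changes more readily.

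We might also wonder whether silencing only in timeless-expressing cells is too local to compare with whole-head paraquat exposure. Those cells include photoreceptors and many glia, so they make up a substantial part of the head, and our genes have already cleared 1.5-fold in whole-head RNA. Differences in affected cells and duration of stress should make the overlap partial, but give us no reason to expect it to vanish or reverse.

So we expect the knockdown-induced group to be shifted towards induction by paraquat, with a higher average log fold change and a larger fraction of upregulated genes, while the matched group stays near the array-wide background, around zero. Many individual genes will not respond. That pattern would support a shared stress response, although it would not by itself prove oxidative stress, since other insults induce some of the same genes.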